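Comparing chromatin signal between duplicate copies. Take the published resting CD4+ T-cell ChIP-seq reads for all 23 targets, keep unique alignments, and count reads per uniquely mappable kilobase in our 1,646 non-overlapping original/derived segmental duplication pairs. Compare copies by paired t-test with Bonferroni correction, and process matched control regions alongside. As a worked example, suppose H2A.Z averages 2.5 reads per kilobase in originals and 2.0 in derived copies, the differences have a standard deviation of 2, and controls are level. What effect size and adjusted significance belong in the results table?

Read densities are skewed, so the paired differences may well be non-normal. The t-test depends on the distribution of their mean, though, and with 1,646 pairs that should be close to normal. A few extreme pairs would also inflate the standard deviation, so they could hardly manufacture a result this strong.

The other concern is whether reads are recovered equally from both copies. Sequence similarity removes unique alignments, but your mappable-length denominator accounts for that, and the level controls argue against a general regional bias. Differences between donor and reference copy number would not necessarily cancel. However, explaining the gap would take the equivalent of one derived copy in five being absent, with originals spared, which is implausibly large for a set this broad.

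For H2A.Z, report an original-minus-derived difference of 0.50 reads per uniquely mappable kilobase (95% confidence interval 0.40–0.60), a 1.25-fold ratio and a paired Cohen's d of 0.25. The standard error is 0.049, giving t = 10.1 on 1,645 degrees of freedom. The two-sided p is about 2 × 10⁻²³, or about 4 × 10⁻²² after Bonferroni correction for 23 targets. Entering adjusted p < 0.001 is sufficient. This is a modest, well-supported excess in the original copies.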